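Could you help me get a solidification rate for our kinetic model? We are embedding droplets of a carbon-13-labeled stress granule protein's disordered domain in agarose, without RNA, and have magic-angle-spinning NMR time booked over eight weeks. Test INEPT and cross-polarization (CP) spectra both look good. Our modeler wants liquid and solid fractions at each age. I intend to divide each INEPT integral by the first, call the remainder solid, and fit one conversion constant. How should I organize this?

Change the conversion from signal to fraction first. INEPT can dip slightly and then rise over weeks even though solid has accumulated, probably because the remaining liquid protein tumbles faster and loses less signal during transfer. Your calculation would then give a negative solid fraction.

1. Give the modeler separate curves for the two signals. Let INEPT rise, including after CP levels off, and do not require them to sum to a constant.
2. Acquire both spectra immediately after packing and repeatedly for two days. Solid can appear within hours, so leave its starting amount free.
3. Fit the early slopes independently. They need not balance, possibly because solid forms from protein with intermediate motion that neither experiment sees.
4. Continue through week eight even if CP plateaus, allowing roughly 10% intensity uncertainty between sessions.
5. Track linewidths alongside integrals. Narrower lines and newly resolved J multiplets suggest faster motion.
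6. At each age, measure the proton and carbon transverse relaxation times, T2H and T2C. Estimate the relative mobile population as N ∝ area / exp(−tH/T2H − tC/T2C), where tH and tC are the total proton and carbon transfer delays. Use this approximate population in the model in place of raw area.
7. Age parallel samples and run their supernatants on gels. Fragments suggest proteolysis, and a strengthening intact band suggests dissolution. Either could sharpen lines. Confirm by microscopy that droplets persist.
8. Report early CP growth, normalized to its two-day signal, as an apparent rate of solid accumulation. It does not give an absolute solid fraction, and it may be slower in a bulk condensed phase.

Evidence for the late rise is narrow, and results differ among laboratories. Droplets that solidify throughout may not show it, so check its size and timing in your own series before fixing the model.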